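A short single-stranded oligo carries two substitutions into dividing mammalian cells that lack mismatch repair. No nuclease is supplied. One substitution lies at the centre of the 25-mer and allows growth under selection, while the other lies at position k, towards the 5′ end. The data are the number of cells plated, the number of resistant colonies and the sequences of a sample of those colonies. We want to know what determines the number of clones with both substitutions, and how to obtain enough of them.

Start from what a colony represents. The oligo anneals during replication, and a piece containing position 13 enters the genome. That piece can be as short as eight nucleotides, because an unidentified endonuclease apparently removes the first six to eight after annealing.

The outer change survives only if every linkage between k and 13 stays intact. If c(i) is the chance that the bond after base i is cut, given that the earlier bonds in this stretch were not, retention is approximately

p = [1 − c(k)] × [1 − c(k+1)] × … × [1 − c(12)].

Bonds at the 5′ tip do not appear in this product, so terminal protection should leave p near its unprotected value of roughly a tenth, even if it increases colony numbers. A block placed well inward improves the later factors but leaves those beside the mutation exposed, giving partial rescue. A block starting at k covers those exposed bonds and can bring p to around nine tenths. The procedure follows.

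1. Place the selectable change at 13 as a locked nucleic acid (LNA).
2. Use ordinary DNA at k, and make the three linkages from k to k+3 phosphorothioate. Leave all others as phosphodiesters.
3. If the second change must instead lie in the 3′ arm, make that base an LNA, since that arm appears to be lost to exonucleases before annealing. Add no LNA further out, as it sharply reduces editing.
4. Run protected and unprotected oligos together, plating generously because a 5′ mismatch lowers yield. Measure colonies per cell, y, and retention, p. Useful clones per cell equal y × p, so compare that product.
5. For m clones, choose the smallest n with P[Binomial(n, p) ≥ m] ≥ 0.95. Five clones require seven colonies at p = 0.9, ten at 0.7 and about ninety at 0.1.

Support comes from one reporter and k = 5, so measure p afresh elsewhere. The argument does not cover repair-proficient cells or donors at nuclease-induced breaks.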